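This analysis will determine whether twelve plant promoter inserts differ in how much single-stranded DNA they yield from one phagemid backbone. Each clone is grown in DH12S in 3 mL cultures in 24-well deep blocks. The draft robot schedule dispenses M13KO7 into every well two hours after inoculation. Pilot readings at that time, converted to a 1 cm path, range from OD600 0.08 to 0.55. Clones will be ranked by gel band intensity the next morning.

A ranking from this schedule could blame an insert for a weak band when its well simply held few cells at infection. Yield follows the number initially infected, and the sparsest wells may give several-fold less even if they catch up overnight. Normalizing to final density will not correct this.

We will therefore infect each well as it reaches OD600 0.6, using three independent cultures per clone. The dose in pfu will be MOI × OD600 × 8 × 10⁸ × mL, or about 4.3 × 10⁹ per well at MOI 3. Lagging wells will get more time, since extra helper cannot replace missing cells. After 30 minutes standing and 90 minutes shaking, wells will receive kanamycin to 75 µg/mL. None will be subcultured, because dilution can eliminate production.

We will compare bands from equal culture volumes, report infection density beside each result, and repeat wells infected too early.

Because findings differ among laboratories, one reference clone will also be infected at OD600 0.1, at the same MOI, to check the effect in our blocks.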